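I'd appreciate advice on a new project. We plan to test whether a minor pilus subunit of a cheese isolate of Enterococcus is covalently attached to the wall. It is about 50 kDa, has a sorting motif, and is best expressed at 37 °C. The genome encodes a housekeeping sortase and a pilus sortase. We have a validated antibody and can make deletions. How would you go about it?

Any extraction approach will ask you to infer a bond from a refusal to come off. The trouble is that an insoluble fraction holds both its own constituents and whatever the extraction failed to dislodge. Mammary membranes treated with carbonate, for instance, retain some soluble milk protein, possibly aggregated or trapped, which then looks membrane-bound.

Your insoluble fraction is peptidoglycan, and digesting it frees unbonded subunit too, so you could announce a linkage that doesn't exist. An enterococcal subunit can be undetectable in the medium, survive SDS and LiCl, and appear with mutanolysin in cells with no sortase. What holds it there is unknown.

Those results alone mean tight association, so start by deleting both sortases, since the pilus enzyme can remain active in a single mutant. From parent and mutant, save the medium and treat separate aliquots with buffer, 0.5% SDS for 90 minutes at 25 °C, 1 M LiCl for an hour at 42 °C, and mutanolysin in 0.5 M sucrose. Load equal cell equivalents. Claim sortase-dependent anchoring if the mutant loses subunit to the medium or washes. Otherwise, you will need chemical evidence of the linkage.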